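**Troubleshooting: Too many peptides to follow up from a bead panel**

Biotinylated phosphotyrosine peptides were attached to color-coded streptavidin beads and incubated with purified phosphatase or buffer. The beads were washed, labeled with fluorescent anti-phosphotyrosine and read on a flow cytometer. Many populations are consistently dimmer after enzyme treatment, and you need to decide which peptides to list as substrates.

**Possible causes:** Phosphate was removed, retained enzyme is obstructing the antibody, or a contaminant changed the peptides. Picking the dimmest beads cannot distinguish these.

**Check catalysis:** Include an inactive mutant at the same concentration and calculate 1 − (treated/buffer) for well-labeled populations. Shared hits need further work, as a cysteine mutant may hold true substrates. Separate reactions with 100 µM orthovanadate or 600 µM free phosphopeptide should retain fluorescence, but either additive can also block binding.

**Check occupancy:** Label an aliquot with antibody against the enzyme. Before phosphotyrosine labeling, wash other treated and buffer aliquots in 6 M and then 3 M urea for 20 minutes each, followed by water. Recovered fluorescence indicates masking. This wash comes from slide work, so first verify that buffer-treated beads keep their peptide and color code.

**Decisive test:** Expose soluble leading hits, a randomly selected non-hit and a known substrate to enzyme. Stop samples at intervals with 1% trifluoroacetic acid and measure phosphorylated and dephosphorylated peptide by HPLC. Provided the controls behave, list hits that accumulate product as substrates. Untested hits remain candidates.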